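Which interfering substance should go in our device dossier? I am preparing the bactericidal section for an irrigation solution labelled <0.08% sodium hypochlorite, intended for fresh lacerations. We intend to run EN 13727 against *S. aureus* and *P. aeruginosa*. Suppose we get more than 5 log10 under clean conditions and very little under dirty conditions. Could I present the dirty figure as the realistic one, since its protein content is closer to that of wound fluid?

That would undersell your product. At this strength, the dirty load understates killing relative to equally diluted acute exudate, similar protein content notwithstanding. Quoting the clean figure would overstate it by about 3–5 log10.

Add a condition that comes closer. Make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2, and suspend each organism in it. Combine 1 mL with 1 mL of 3 g/L bovine serum albumin, wait two minutes at room temperature, and add 8 mL of product. You now have 2 g/L peptone and 0.3 g/L albumin. Neutralize samples after 1, 5 and 15 minutes and count survivors.

Why does broth help? Possibly peptides use up chlorine more readily than folded albumin, or perhaps broth just provides an intermediate amount of organic matter. Your choice is the same under either explanation.

Because this is not an official EN 13727 condition, report it alongside the standard results, and cite it as your approximation of activity in tenfold-diluted acute exudate.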